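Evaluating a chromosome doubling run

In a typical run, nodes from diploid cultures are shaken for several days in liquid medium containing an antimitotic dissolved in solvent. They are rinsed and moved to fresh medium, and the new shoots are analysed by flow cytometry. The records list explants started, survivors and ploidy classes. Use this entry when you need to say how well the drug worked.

1. Include a simultaneous solvent-only group for every genotype, handled identically throughout. Shaking with solvent can generate tetraploids and mixoploids, so a raw yield of a few percent may owe nothing to the drug. This background is poorly characterised and must be measured locally.
2. Test untreated stock, because mixoploidy may predate the run.
3. Make controls as large as treatments. With no polyploids in n shoots, the true rate could still reach about 3/n, or 5% for 60 shoots.
4. Determine ploidy in controls exactly as in treatments, since survival counts cannot reveal doubling. Take one shoot per explant to avoid counting an event twice, and separate tetraploids, mixoploids and octoploids.
5. Subtract control from treated tetraploid yield, per starting explant and per survivor, because only the excess belongs to the drug. Give a confidence interval and use Fisher's exact test. Compare deaths likewise, as shaking can also kill.
6. Record a low, uncontrolled yield as "drug contribution unknown". Keep any stable tetraploids, which are useful regardless of their cause.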